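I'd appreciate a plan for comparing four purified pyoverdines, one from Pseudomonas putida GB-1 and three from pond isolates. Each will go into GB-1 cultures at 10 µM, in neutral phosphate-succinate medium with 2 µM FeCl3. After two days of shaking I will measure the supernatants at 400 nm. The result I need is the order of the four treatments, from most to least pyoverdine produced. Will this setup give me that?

Yes, it will. Ferric chloride becomes a problem when you ask whether GB-1's own pyoverdine stimulates synthesis relative to a culture given none. At 2 µM it induces that untreated culture and obscures the increase, so such tests need fresh ferrous sulfate. You are comparing pyoverdines with one another, all at 10 µM, and those comparisons hold with either salt. An untreated baseline never enters your ranking.

Prepare twelve acid-cleaned tubes with 5 mL of medium each, three for each pyoverdine. Add the pigments to 10 µM and then the FeCl3 to 2 µM. Resuspend a loopful of GB-1 in 1 mL of medium and transfer 10 µL to every tube. Incubate at room temperature and 150 rpm for two days.

Pellet the cells for 5 minutes at 13,000 g and read the supernatants in a 1 cm cuvette. Dividing A400 by 0.019 gives total pyoverdine in µM, and taking away 10 gives the amount produced. Go ahead with your ferric medium and rank the four treatments by their mean net production.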